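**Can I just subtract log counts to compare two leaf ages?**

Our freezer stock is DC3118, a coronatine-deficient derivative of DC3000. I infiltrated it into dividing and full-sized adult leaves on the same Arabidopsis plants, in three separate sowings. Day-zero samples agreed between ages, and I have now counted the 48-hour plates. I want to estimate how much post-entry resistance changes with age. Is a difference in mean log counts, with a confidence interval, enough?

**Best answer**

Colony counts depend both on a leaf's defenses and on the strain's ability to disable them. This causes trouble when people use only wild-type DC3000. Its coronatine probably suppresses salicylic acid defenses enough to make the ages look alike, even where young leaves would support more growth of a coronatine-deficient mutant. Those people need to infiltrate both strains before declaring resistance equal.

You used DC3118, so that source of masking is already absent, and your planned analysis is appropriate.

Convert each sample to log₁₀ CFU/cm² and fit a model with leaf age as the factor of interest and sowing as a block. Preserve any pairing of samples from the same plants. Report young minus mature with its confidence interval, and name the strain. An interval above zero means that mature leaves restrict it better. A tight interval around zero means there is little difference, while a wide one leaves the question open.

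The age effect has not been consistent across labs, so plot each sowing separately to check that yours repeats.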